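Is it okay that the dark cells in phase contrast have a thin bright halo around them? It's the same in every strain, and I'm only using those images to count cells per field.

Yes, that's normal. The halo is a standard feature of phase contrast: some of the light diffracted by each cell passes through the phase ring along with the background light, producing a bright rim. Seeing it in every strain is what you'd expect, and it won't affect your counts, so there is nothing to fix.

A few habits will keep the counting consistent:

- Count the dark cell bodies. If you use software, threshold on the dark interior and set a minimum size to exclude debris.
- Keep the cells in a sparse single layer, because overlapping halos can obscure boundaries in clumps. Dilute the sample if fields are crowded.
- Choose one rule for dividing cells, such as counting two once there is a clear constriction, and apply it to every strain.
- For cells crossing the edge of the image, include those on the top and left and exclude those on the bottom and right.

If you automate the counts, check a few fields by eye to make sure touching cells aren't being merged.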